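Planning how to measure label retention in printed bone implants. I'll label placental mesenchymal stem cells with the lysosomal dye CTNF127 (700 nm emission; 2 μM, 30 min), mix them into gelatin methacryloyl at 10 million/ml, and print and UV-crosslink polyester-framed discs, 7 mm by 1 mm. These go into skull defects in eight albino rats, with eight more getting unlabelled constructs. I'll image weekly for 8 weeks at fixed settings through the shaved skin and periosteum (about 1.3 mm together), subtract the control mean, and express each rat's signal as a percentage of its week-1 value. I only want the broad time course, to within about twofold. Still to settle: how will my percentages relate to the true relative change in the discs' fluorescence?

Let's write each reading as disc fluorescence times tissue transmission, plus background. Skin will absorb and scatter a fair amount, but dividing by the same rat's week-1 value cancels any constant loss. So we ask whether transmission changes. Week 1 may bring swelling and residual blood, while later weeks bring scar and slightly thicker skin. Near 700 nm, haemoglobin absorbs weakly, and albino rats have no melanin to accumulate. A thickness change of a few tenths of a millimetre might shift the signal by roughly 20 to 40%. For a twofold error we would need something like an extra millimetre of tissue or a substantial haematoma, which we should notice.

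Does background cancel? The controls share the surgery, polyester, gel and healing time, so subtracting their mean from the same week leaves mainly differences between rats. With roughly 400,000 labelled cells in a shallow disc, those should be small unless the signal fades almost to background.

We can therefore expect the percentages to track the true relative change in disc fluorescence within your twofold tolerance. We should shave consistently, use a region wide enough to include scattered light, and report values within the control spread as below detection.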